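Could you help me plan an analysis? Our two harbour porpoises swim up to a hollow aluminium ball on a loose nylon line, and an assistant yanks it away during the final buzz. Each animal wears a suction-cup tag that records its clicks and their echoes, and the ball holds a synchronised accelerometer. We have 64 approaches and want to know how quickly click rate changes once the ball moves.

Start the clock from the echoes. Your accelerometer fires while the line tightens and the ball swivels, which barely alters what the porpoise hears. That can last about 100 ms, enough to double the apparent latency.

Bandpass the audio at 100–250 kHz and take the Hilbert envelope. Plot the segment after each click as a column in decibels, with range = sound speed × delay / 2. Where the ball outruns the porpoise, its trace forms a V. Set time zero at the apex, and reject gradual or obscured turns.

Within 500 ms of zero, find the proportion of inter-click interval changes that are positive in each 50 ms bin. Latency is the first bin after zero that exceeds chance. Estimate chance from 1,000 random pairings, applying one trial's delay from buzz start to zero to another's buzz.

Use the accelerometer for pull strength, taking gravity-free root-mean-square acceleration over 500 ms from the first transient. We only infer that porpoises miss the swivel, so check that echo strength and slope hold steady during it.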